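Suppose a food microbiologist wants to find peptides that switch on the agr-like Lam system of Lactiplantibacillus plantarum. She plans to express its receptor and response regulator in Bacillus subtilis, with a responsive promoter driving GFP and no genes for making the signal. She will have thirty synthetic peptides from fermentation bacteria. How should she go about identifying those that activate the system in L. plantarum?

Fluorescence is background plus receptor-driven output. A weak stimulator can raise output alone yet lower it by displacing a stronger signal, so a rise cannot establish native activation. Some native inhibitors do activate B. subtilis carrying staphylococcal group-I receptors; for Lam, that is a risk to check.

She therefore needs a scale and two differences. Uninduced, induced, and induced plus cognate peptide cultures give the window. Candidate minus vehicle gives activation. Cognate alone minus cognate with candidate gives inhibition. She should measure both for all thirty, then confirm apparent activators in an L. plantarum reporter.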